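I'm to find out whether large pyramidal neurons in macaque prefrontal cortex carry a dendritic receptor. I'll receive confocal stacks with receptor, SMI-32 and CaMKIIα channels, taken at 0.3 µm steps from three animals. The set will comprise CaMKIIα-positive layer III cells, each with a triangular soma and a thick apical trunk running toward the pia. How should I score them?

My first thought is false overlap between structures lying above one another, but finely spaced optical sections let me inspect each plane.

The natural method is to score receptor within SMI-32-positive dendrites. Would I be letting one stain vouch for a cell's type? That goes wrong when a second population shares the stain and its properties are booked to the first. With SMI-32, large multipolar neurons, probably interneurons, can make a receptor look pyramidal.

But that requires the cell's identity to be otherwise unknown. Every cell in my set will have pyramidal geometry and an independent principal-cell marker, which together are what justify the name. A multipolar interneuron wouldn't meet that description.

I'll use ordinary overlap scoring, then. I'll outline each cell's dendrites in the SMI-32 channel, score the receptor within them, summarize by animal, and call the positive cells pyramidal.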